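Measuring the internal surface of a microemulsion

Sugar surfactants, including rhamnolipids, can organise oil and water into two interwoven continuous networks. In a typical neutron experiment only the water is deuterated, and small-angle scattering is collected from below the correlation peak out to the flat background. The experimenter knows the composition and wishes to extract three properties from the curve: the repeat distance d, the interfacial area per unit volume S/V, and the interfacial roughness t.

These properties are not equally trustworthy. A Teubner–Strey fit to the peak gives d dependably. The other two rely on the diffuse-interface Porod law, I = Kq⁻⁴exp(−q²t²), which allows only one smoothed step in scattering length density. Bulky sugar heads appear to add a film-like q⁻² contribution, which the fit accommodates by lowering t and raising S/V. That mechanism is a hypothesis, open to checking by contrast variation.

Two tests should therefore precede any reporting. For the first, constrain and subtract the background, then look for a plateau in q⁴exp(q²t²)I versus q. A shoulder that withstands plausible background and t values invalidates the model, and trimming the window only conceals it. Deprotonated di-rhamnolipid without salt may have no valid region whatever.

For the second, calculate S/V = πφ(1−φ)K/∫q²I dq, with φ the oil share of the oil-plus-water volume. Then form a = (d/2)(S/V)/[φ(1−φ)]. Values exceeding roughly 6–7 point to overestimation.

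Quote S/V and t as apparent when there is a plateau. Otherwise, give d and, if needed, the model-dependent estimate S/V ≈ 14φ(1−φ)/d.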